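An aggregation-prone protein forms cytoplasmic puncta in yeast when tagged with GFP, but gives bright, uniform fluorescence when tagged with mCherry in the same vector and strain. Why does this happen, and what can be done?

The likeliest cause is free mCherry masking the puncta, although GFP may also be encouraging aggregation. An anti-mCherry western helps separate these, since free tag runs near 27 kDa. Fragments only mask puncta if they fluoresce, so also scan a gel of unboiled lysate for fluorescence.

- Free tag can arise through cleavage, the probable reason Sup35NM-mCherry often looks diffuse in [PSI+] cells. Try TagRFP-T, which works for Sup35NM but needs testing with your protein, or change the linker or move the tag to the other end. Methionine 10 of mCherry can also act as an alternative start. For that, change it to leucine or glutamine.
- If the fusion is intact, GFP's weak dimerisation may be driving the puncta. Test monomeric GFP carrying A206K.
- If monomeric GFP still forms puncta, mCherry may be keeping the protein soluble. Compare expression levels and try another red tag, such as mScarlet-I.

Before trusting either picture, check the untagged protein by immunofluorescence or a pelleting assay.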